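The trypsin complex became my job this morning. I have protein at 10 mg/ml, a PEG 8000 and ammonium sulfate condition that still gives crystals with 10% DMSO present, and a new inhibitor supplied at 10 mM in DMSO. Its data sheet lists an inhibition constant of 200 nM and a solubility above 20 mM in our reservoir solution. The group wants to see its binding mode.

Most people would pipette the DMSO stock straight into the drops. Is there any reason not to? That fails when a hydrophobic compound precipitates as the DMSO is diluted, preventing crystal growth, and then a Cremophor-based stock is worth trying. But adding 0.2 µl to a 2 µl drop gives me about 0.9 mM, and this inhibitor dissolves in the reservoir at over twenty times that. I'll use the stock as supplied, with 1 µl each of protein and reservoir, and check binding with an omit map.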